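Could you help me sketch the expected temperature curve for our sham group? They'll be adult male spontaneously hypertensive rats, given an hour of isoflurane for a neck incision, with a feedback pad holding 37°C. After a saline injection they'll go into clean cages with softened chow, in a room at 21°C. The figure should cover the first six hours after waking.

Start by asking what holds the value steady at each point on your time axis. At zero, responsibility shifts from a device to the animal. A regulator that has just been suppressed may need time to take over, and meanwhile the value slides toward that of the environment.

Your cages are far cooler than the rats, so a flat line would be too high, and would misrepresent these shams as a normothermic reference. Isoflurane leaves quickly, but its disturbance of heat production and skin blood flow probably lasts longer.

Draw a fall from 37°C to about 34.5°C at roughly 45 minutes, then a gradual climb back over the next few hours, with the timing marked as approximate. Make the group mean a little shallower, since individual troughs won't coincide. Don't automatically add fever for a companion stroke group: even warmed, this strain averages just 37–38°C after filament occlusion.

Verify the curve with implanted loggers reading every five minutes, because checks beginning at two hours can miss the trough. If you want normothermic shams, set their cages half over a 37°C mat for about six hours and keep logging through 24 hours.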